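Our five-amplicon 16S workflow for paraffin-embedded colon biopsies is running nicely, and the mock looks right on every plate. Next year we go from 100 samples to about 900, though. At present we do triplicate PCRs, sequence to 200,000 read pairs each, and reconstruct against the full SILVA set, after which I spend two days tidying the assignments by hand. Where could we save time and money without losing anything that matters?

I'd move to single PCRs, cut the depth to about 50,000 read pairs, and script the tidying, checking each change against your existing samples first.

Start with the tidying, which could otherwise grow to 18 days. Turn your past edits into a lookup table of synonyms and merges, report indistinguishable species as groups, and review only new assignments above roughly 1% in any sample. Your 100 curated samples make a ready test set.

Single PCRs save 1,800 reactions per primer pool, and triplicates usually add little when template is adequate. Compare both approaches on about 24 extracts, including your oldest and weakest blocks, keeping total template the same if inhibition allows. Switch if they agree about as well as repeat runs do, and keep replicates for extracts that show dropout.

For depth, subsample your data to 100,000, 50,000 and 25,000 pairs, and choose the lowest that preserves your taxa of interest and coverage of the weakest amplicon. Subsample before filtering, since human products can consume many biopsy reads. Stay nearer 100,000 if rare taxa matter, and get quotes first, because a larger flow cell may save as much.

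Trim SILVA to your five regions, collapse entries identical across all five, and build that index once, freezing the version for the study. A gut-only reference is faster still, but can force contaminants onto gut names.

Keep the mock, extraction blanks, PCR negatives and paraffin-only controls, since a good mock won't reveal low-level contamination. Randomise clinical groups and block ages across plates, and order enough unique dual indexes for the larger pools.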